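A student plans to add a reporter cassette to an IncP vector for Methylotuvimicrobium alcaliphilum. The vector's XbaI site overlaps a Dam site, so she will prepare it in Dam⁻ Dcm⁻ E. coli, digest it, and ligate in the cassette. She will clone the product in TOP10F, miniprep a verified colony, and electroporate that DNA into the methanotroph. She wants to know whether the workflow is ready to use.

Question 1. When does a methylation-deficient host cause trouble with this organism?

It does so when it supplies the DNA that is electroporated. A plasmid that gives M. alcaliphilum colonies from TOP10F gives none from Dcm⁻ or Dam⁻ Dcm⁻ hosts, an effect that seems to stem from the lost methylation.

Question 2. Does that apply to her first preparation?

No, that DNA is used only for cloning. Dam methylation blocks XbaI at an overlapping site, so she needs a Dam⁻ host for the digest. The ligation product then replicates in TOP10F and acquires both Dam and Dcm methylation. What reaches the methanotroph is ordinary TOP10F plasmid.

Question 3. How should she proceed?

She should digest, ligate and clone as intended, with no extra passage. She should then wash the methanotroph in autoclaved Milli-Q water, pulse with 1 µg of the final miniprep at 1.8 kV in a 1 mm cuvette, recover for 12 hours, and plate everything. She can go ahead with her workflow unchanged.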